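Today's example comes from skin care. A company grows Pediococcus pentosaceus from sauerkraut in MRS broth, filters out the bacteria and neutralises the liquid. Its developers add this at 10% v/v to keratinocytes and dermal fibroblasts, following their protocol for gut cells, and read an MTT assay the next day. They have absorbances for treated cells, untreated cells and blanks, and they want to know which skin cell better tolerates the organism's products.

Remember that those wells also received MRS, which can harm cells without any bacterial help. Roughly 3% can halve the MTT signal of bronchial BEAS-2B cells in a day, whereas H69 bile duct cells need ten times as much. The evidence is narrow and cannot predict what skin cells will tolerate, so you have to measure that.

Begin by titrating uninoculated, pH-matched broth on both cell types, with your usual medium, density and timing. Halve the dose repeatedly from 4% to 0.0625%, and extend towards 40% if the cells cope. Dilute the supernatant identically.

Viability is 100 × (treated − blank)/(untreated − blank). For each cell type, find the highest broth dose that leaves about 90%. Compare the two only below the lower of those limits, dividing supernatant viability by broth viability at the same dose. A ratio near one shows no added toxicity.

Why not simply add a broth control at 10%? If the broth has already wrecked those cells, you will be dividing one tiny, noisy signal by another.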